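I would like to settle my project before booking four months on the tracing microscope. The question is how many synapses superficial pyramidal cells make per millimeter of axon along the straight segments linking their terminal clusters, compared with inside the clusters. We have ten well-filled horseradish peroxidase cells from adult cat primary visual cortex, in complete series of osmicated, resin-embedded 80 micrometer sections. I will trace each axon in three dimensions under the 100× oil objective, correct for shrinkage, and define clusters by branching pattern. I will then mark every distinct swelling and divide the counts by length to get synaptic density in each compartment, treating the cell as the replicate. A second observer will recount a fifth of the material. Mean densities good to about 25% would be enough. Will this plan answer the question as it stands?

Your length measurements should be sound. Complete series and good fills limit lost branches, and three-dimensional tracing with shrinkage correction deals with the main geometric errors. Defining clusters by branching avoids the circularity of defining them by bouton density, and ten cells, each providing its own comparison, is a reasonable sample for your purpose.

The counts are less secure, because you will see swellings and report synapses. Within terminal clusters, one synapse per bouton is a reasonable approximation, although some boutons make two and some none. What tells you that the same conversion applies along the straight segments? A swelling there might be a synaptic bouton, but it could also be a mitochondrion or beading from filling and fixation. Some stretches may be myelinated, while bare stretches could make synapses with too little thickening for you to mark. The light microscope cannot resolve the synaptic specialization, and your second observer could agree with you perfectly while sharing every one of these errors.

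This matters most where swellings are sparse. Suppose, for illustration, that you count 100 per millimeter in clusters and 20 along the links. Ten inconspicuous synapses per millimeter in each would leave the cluster estimate only 9% low, but the linking estimate 33% low, and a true ratio of about 3.7 would appear as five. Swellings without synapses would push the other way. I cannot say which error dominates, but either could exceed your 25% allowance, and tracing more axon would not reduce it.

Fortunately, osmicated tissue in resin is already suitable for electron microscopy. Before booking the four months, trace some linking and cluster stretches from two or three cells, mark their swellings, and then section those stretches serially. Examine the shafts between swellings too, covering enough length to encounter a few dozen synapses in each compartment. That should expose a large mismatch and give you a rough correction.

As it stands, your plan measures swelling density. I would trust it for synaptic density only after that calibration.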